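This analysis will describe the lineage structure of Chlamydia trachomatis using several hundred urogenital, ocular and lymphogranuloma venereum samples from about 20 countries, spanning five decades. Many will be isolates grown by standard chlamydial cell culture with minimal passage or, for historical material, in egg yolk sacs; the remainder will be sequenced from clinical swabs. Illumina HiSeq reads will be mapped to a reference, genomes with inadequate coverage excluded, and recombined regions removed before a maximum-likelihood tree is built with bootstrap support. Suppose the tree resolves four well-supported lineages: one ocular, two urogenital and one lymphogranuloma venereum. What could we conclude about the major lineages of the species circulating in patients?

The main thing I'd weigh is whether growing the isolates filtered out some of what circulates in patients. Strains differ in growth, and culture can favour one member of a mixed infection or select laboratory adaptations. To change your answer, though, an entire common lineage would have to fail in both cells and eggs and also be absent from your directly sequenced swabs. That is unlikely. Standard culture recovers ocular, urogenital and lymphogranuloma venereum strains, and the few mutations acquired during passage cannot create or erase deep branches separated by thousands of substitutions. You can check that the swab genomes fall within the same four groups.

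Rarity is a more realistic limit. With 300 samples, a lineage making up 1% of the sampled population has roughly a 95% chance of appearing under random sampling, although something confined to an unsampled region could be missed.

You can reasonably conclude that C. trachomatis circulating in patients comprises four major lineages: one ocular, two urogenital and one lymphogranuloma venereum. This describes their clonal ancestry, with recombined regions removed. It leaves room for rare or local additions, and the proportions in your collection should not be read as prevalence.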